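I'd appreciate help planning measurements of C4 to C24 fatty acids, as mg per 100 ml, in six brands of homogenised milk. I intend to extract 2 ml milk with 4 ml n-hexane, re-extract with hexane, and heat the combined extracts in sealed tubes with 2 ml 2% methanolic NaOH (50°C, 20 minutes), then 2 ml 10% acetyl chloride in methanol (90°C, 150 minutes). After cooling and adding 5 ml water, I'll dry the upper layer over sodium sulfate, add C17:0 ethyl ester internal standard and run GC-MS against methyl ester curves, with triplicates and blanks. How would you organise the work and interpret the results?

I'll start with the amounts. Two millilitres of whole milk holds roughly 70 mg of fat, or 0.3 mmol of fatty acids. The NaOH supplies about 1 mmol of base and the acetyl chloride about 2.8 mmol of acid, so the second step stays acidic, with methanol in large excess. Methylation should be adequate.

Hexane could easily dissolve 70 mg, but can it reach it? Homogenised milk fat sits in droplets around a micrometre or smaller, coated with protein and surrounded by water. Hexane alone barely disrupts that coating, which is why standard milk extractions first use ammonia and ethanol. I expect most of the fat to remain in the milk or an emulsion, even after a second extraction. Recovery will also depend on each brand's processing. A standard added at the end cannot reveal this loss, and triplicates could agree closely while all being far too low.

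I also expect some loss of methyl butyrate, and less of methyl hexanoate, through evaporation and partitioning into aqueous methanol. That distorts the short-chain results, but is secondary to losing most of the fat.

As written, I would expect severe underestimates and brand differences that largely reflect extractability. I'd switch to ammonia and ethanol followed by diethyl ether and petroleum ether, then evaporate and redissolve the fat in hexane. I'd add a triglyceride standard such as tritridecanoin before extraction, checking its native fatty acid background. Because a spike sits outside the droplets, good spike recovery alone would not prove extraction, so I'd first verify extracted fat mass against a reference milk. Then I'd run the six brands, chilling tubes before opening and taking short-chain triglyceride standards through the procedure to correct losses. After converting methyl esters to fatty acid masses, I'd multiply mg per 2 ml by 50. Totals should be roughly 3,300 mg per 100 ml for 3.5% milk before I interpreted any brand differences.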